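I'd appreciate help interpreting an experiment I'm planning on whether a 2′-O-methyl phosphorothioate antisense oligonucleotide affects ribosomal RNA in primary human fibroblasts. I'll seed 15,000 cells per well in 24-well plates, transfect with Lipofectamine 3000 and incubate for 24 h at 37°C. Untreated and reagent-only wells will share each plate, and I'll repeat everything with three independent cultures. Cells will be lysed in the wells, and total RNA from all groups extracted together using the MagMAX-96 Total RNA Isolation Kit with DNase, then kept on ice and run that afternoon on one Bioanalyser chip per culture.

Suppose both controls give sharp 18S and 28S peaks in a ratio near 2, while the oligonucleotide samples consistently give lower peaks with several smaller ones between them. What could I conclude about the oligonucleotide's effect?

My first thought is that RNA degraded during extraction or handling would also give lower ribosomal peaks with fragments between them. But the controls share the plate, extraction, time on ice and chip, so general RNase exposure should damage them too. To explain this pattern, it would have to strike only the oligonucleotide samples in three separate cultures. With in-well lysis into denaturant and sharp control peaks, I find that very unlikely.

So what differs between the samples that might not cancel? The oligonucleotide itself could carry through extraction, since its chemistry resists DNase. However, something around 20 nucleotides long would run near the lower marker, far from the region between 18S and 28S. Treated wells might also yield less RNA, which would lower both peaks, but lower loading cannot create new ones. I would therefore compare each peak as a fraction of the total signal.

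The more substantial difference is that lipid carrying a phosphorothioate oligonucleotide can be more toxic than lipid alone, and dying cells cleave their ribosomal RNA. That would still be a real effect of treatment, but it limits what I can say about mechanism. Species between 18S and 28S could be processing intermediates or pieces of 28S, and size alone won't separate them. Because mature ribosomes last for days, a large loss within 24 hours would make me favour cleavage over a processing block alone.

I would conclude that the transfected oligonucleotide reproducibly disturbs ribosomal RNA in these fibroblasts, reducing the share of intact 18S and 28S and producing abnormal species, and that handling does not explain it. To go further, I would use a northern blot with ITS1, ITS2 and 28S probes to distinguish precursors from fragments, a viability or caspase assay to assess cell death, and a scrambled oligonucleotide of the same chemistry to test sequence dependence.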